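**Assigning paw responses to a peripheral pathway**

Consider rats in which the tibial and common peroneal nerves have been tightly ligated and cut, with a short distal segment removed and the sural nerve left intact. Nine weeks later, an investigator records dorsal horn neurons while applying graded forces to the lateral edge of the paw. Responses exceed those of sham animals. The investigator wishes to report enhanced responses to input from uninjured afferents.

Begin by identifying exactly which lesion was made, because this determines whether the cut axons are likely to have returned to the skin. After ligation and section of the L5 spinal nerve, axons can pass around the suture, rejoin the sciatic nerve and reach the paw in three to four weeks. Late responses in that model have an uncertain source until the route is tested or interrupted.

The operation described here is spared nerve injury. Regrowth from its cut branches typically ends in a neuroma without reinnervating the targets. The nine-week interval therefore gives no reason to add a second transection or root filament recordings, and the conventional interpretation applies.

Map each receptive field, stimulate a consistent site in sural territory, and subtract background firing from the evoked counts. Construct force-response curves and compare them with sham curves, accounting for neurons sampled from the same rat. Report the result as an enhanced dorsal horn response to spared afferent input. These recordings alone do not establish whether the enhancement originates in the afferents or within the cord.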